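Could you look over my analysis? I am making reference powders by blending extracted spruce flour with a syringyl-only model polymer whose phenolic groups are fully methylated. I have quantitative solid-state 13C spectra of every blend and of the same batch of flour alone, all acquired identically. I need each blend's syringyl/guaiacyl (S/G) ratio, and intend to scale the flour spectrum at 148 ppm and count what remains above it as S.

Go ahead. Softwood subtraction can roughly halve S/G in hardwoods, probably because the template has a 153 ppm shoulder that hardwood G lignin does not match. Those samples call for constrained peak fitting. All your G, however, comes from the very flour used as the template, so its shoulder cancels correctly.

Scale at 148 ppm, subtract, and divide the remaining 153 ppm area by the scaled flour's area for G carbons 3 and 4, shoulder included. Experience with these measurements varies between labs, so confirm that a separately packed flour sample leaves no remainder.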